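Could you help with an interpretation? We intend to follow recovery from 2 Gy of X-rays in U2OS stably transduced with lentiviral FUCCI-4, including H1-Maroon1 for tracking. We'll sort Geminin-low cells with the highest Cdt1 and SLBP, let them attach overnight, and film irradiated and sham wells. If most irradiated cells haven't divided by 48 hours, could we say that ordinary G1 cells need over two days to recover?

Look at what both arms share: a tracking label that sits on the structure whose recovery you care about. Anything added to observe living cells may also act on them, making the control a treated sample too. Autophagy researchers face this with bafilomycin, which they add to measure cellular recycling but which itself raises an initiation signal, probably through reactive oxygen species.

Your shams are the equivalent of their drug-treated baseline. Stable lentiviral H1-Maroon1 can slow U2OS proliferation, though support is limited and chromatin disturbance is just a proposed reason. Your gate adds a separate bias, because cells brightest for both Cdt1 and SLBP are often already quiescent or senescent. The shams would show what radiation adds in this population, but you could still overestimate how long ordinary cells take.

I'd delete H1-Maroon1 before packaging. The three remaining colours identify G1, S and G2, and you can track on their merged image, checking divisions by eye. Sort G1 as low Geminin, moderate SLBP and modest Cdt1, staining a parallel culture to locate the Ki67-low, p21-high cells to exclude. Before irradiating, confirm that the line keeps pace with its parent.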